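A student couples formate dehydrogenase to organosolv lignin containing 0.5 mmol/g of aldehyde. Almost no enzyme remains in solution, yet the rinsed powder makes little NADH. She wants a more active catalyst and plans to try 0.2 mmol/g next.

**Is her plan likely to help?**

No. Fewer aldehydes probably expose more hydrophobic lignin, which can harm the enzyme more than additional bonds would.

**What should she make instead?**

She should try about 1.5 mmol/g or a hydrophilic coating. Because evidence across enzymes is thin, she should compare activity per gram of washed powder at matched loading and contact time.

**How can she detect binding by the lignin itself?**

She can quench the aldehydes with sodium borohydride before adding enzyme. Heavy uptake by that powder shows noncovalent adsorption.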